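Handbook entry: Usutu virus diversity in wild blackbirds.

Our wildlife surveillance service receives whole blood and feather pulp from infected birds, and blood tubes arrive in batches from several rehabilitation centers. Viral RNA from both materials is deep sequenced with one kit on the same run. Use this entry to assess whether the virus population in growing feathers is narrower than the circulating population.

1. Call variants per specimen at matched depth, keeping rare calls, because high cutoffs discard real diversity.
2. Count all twelve substitution types in genome orientation. For each X>Y, divide Y observations at consensus X sites by their total depth. Keep G>U apart from C>A, since pooling blurs the signal.
3. Above all, compare spectra across blood batches and feathers before trusting blood as the reference. Blood may oxidize guanine, adding false G>U calls that make feathers seem narrower despite identical processing. Plot calls by position. Scattered, rare G>U enriched only in blood suggests damage, while a universal excess suggests shared handling.
4. If blood is affected, seek an unaffected sample from the same bird and date. Otherwise, exclude G>U in the affected frequency band from both materials to keep the comparison fair, and flag those calls as possibly real.
5. Average 1 − Σp² across sites, where p represents allele frequencies, with and without G>U, to see whether the narrowing persists.
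6. Leave comparable spectra uncorrected. The concern comes from limited work on artificial bloodmeals, and may not extend to bird specimens.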